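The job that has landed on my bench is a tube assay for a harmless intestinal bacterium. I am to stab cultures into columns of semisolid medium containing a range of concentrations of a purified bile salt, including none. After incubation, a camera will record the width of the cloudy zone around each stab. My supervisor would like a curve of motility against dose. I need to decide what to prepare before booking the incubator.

A cloud around a stab is a halo in another shape, formed by cells growing and moving through a weak gel. In plates, bile salts at just 0.1% can soften 0.3% agar and widen halos. My preparation and vessel are different, but I should expect something similar and check. If firmness falls as dose rises, a convincing curve could partly describe my medium.

First, I will prepare uninoculated tubes at every dose, filled to equal height and held at assay temperature. I will put an identical small bead on each column and measure its descent after a fixed time. The lowest doses get tested too, since being under 0.1% is no guarantee. This is the step I cannot skip.

Second, any dose that leaves the descent unchanged keeps the original recipe. For softer columns, I will try stepwise additions of agar, aiming for the descent seen without bile. Each dose needs its own check. Cloud width must play no part in choosing recipes, or I would flatten the curve myself.

Third, I will stab control, unadjusted and matched tubes from the same cultures and image them together. If the widening goes away in matched tubes, softening becomes the probable explanation. If it persists, bile could be affecting swimming, or perhaps helping cells spread along wetted surfaces.

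Fourth, I will compare growth rates and film cells in broth at the same doses, scoring speed and the proportion moving. That takes the gel away while leaving bile present, though it tells me nothing about chemotaxis.

Could I save work by growing cells in bile and stabbing them into plain medium? That tests prior exposure. Equal clouds would leave me unable to distinguish a response that fades from no response at all.

I will make the sterile bead tubes first, and label the axis "spreading" unless the growth and film data justify "motility".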